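**Handbook: Following up a weak stain**

It is easy to call α2δ1 a selective partner when an antibody detects this protein in pull-downs of one receptor subunit but not others. An antibody against its far end finds it with those others too. Some bound pools possibly carry sugars over the first site.

Fixed brain offers a similar illusion. The reporter GFP stains strongly in neurons and poorly in astrocytes until sections are heated, probably because fixation conceals antibody sites. In each case, uneven detection passes for a biological preference.

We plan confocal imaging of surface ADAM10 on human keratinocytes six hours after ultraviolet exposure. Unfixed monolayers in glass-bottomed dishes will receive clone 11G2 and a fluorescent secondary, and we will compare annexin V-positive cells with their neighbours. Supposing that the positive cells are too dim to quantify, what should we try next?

When a solitary probe fails only in cells with an altered surface, its site may be obstructed, understating their share of the target. Here the dying cells are the astrocytes' counterparts, and ADAM10 could wrongly seem confined to survivors. There are no fixative crosslinks for heat to undo, so the second antibody is the remedy to borrow.

In T cells, apoptosis all but eliminates 11G2 staining despite greater ADAM10-dependent shedding, probably because exposed phosphatidylserine lowers the epitope onto the membrane. The clone alone cannot compare live and apoptotic cells. Test the suspicion in keratinocytes as follows.

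1. Stain another extracellular epitope in the cold, with viability dye and knockout controls.
2. Validate it by surface biotinylation and denaturing blots of equal numbers of intact, annexin-sorted cells.
3. Compare background-subtracted apoptotic-to-live ratios. A much lower ratio with 11G2 would support masking, and matching decreases would support loss.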